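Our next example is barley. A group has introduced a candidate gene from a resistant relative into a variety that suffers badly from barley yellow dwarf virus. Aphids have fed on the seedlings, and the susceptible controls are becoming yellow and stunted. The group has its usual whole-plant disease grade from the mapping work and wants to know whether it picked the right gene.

Score yellowing and stunting separately, and compare each with the susceptible controls. A lone gene can reduce virus tenfold and relieve one symptom while leaving the other, which then dominates a whole-plant grade. Score blind, measure viral RNA, and divide the control load by each line's load. If independent lines repeatedly show less virus and improvement in either symptom, you have resistance, however poorly they compare with the resistant relative. Evidence for such splits is limited and comes from another host, so check which symptom follows load in your barley.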